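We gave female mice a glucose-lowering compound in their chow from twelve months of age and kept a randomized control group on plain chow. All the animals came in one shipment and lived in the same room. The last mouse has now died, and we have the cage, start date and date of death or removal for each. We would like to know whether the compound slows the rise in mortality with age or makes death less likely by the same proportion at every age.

Deaths in a cohort cluster within a limited span of ages, so the data fix the overall benefit much better than its division into starting risk and rate of increase.

Write each arm's hazard in Gompertz form, h(t) = a·exp(bt), with t measured from treatment onset. Subtracting log hazards gives

log HR(t) = Δlog(a) + Δb·t.

The data pin down this quantity, call it L, near a typical death time T. Hence

Δlog(a) ≈ L − Δb·T.

For the same benefit, a higher baseline forces a flatter slope. Extra early deaths among treated mice thus resemble slower aging, and unusually few resemble faster aging.

Now let husbandry shift the timing of deaths, so that the slope effect varies between cohorts with variance τ². As an estimate of the compound's general effect, your Δb has variance SE² + τ². More mice shrink only SE², and resampling cages cannot reveal τ². A highly significant split can therefore change sharply next time while the hazard ratio holds. The procedure follows from this.

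1. Lead with survival curves and the Cox hazard ratio.
2. Using mice alive at onset, fit `flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")` with R's flexsurv. Report a and doubling time, ln(2)/b, with intervals, as describing this shipment.
3. Overlay fitted and Kaplan–Meier curves. Refit with delayed entry, then with the longest lives censored.
4. Leave the compound unclassified until you have an independent cohort. This step matters most.
5. Fit each cohort separately and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and likewise for Δlog(a). Classify only if direction and size recur. Calling either parameter unchanged requires narrow intervals around zero.

Evidence on how often splits fail is thin, and the refits are only precautions, so your own replication is the real check.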